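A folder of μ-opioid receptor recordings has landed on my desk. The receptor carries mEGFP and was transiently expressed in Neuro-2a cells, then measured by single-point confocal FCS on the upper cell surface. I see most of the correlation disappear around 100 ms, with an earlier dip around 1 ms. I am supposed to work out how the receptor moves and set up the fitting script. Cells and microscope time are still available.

I need to think about what the laser illuminates. The membrane is about 10 nm thick, and the detection volume stretches about 2 µm, so I am also watching cytoplasm. The early dip could be membrane-bound receptor traveling there. If I simply script it as blinking, I risk reporting too much dark state and too many surface molecules.

My starting function will be:

G(τ) = G∞ + (1/N)[1 − T + T·exp(−τ/τT)][(1 − f)/(1 + τ/τmem) + f/((1 + τ/τin)√(1 + τ/(s²τin)))]

That gives me an offset, an apparent number N, a photophysics factor, and 2D and 3D diffusion weighted by f. I'll take the axis ratio s and waist w₀ from calibration. I'll initialize τT at 7 µs and prevent it from drifting toward τin. Using D = w₀²/(4τD), I anticipate roughly a tenth of a µm²/s for the membrane and several to twenty for the interior.

A good fit won't establish the cause, so the batch run waits until I have checked a few cells.

1. I'll record at the normal pinhole diameter and at twice that. This matters most. Both diffusion times should stretch while τT hardly moves. If the early dip ignores the change, I'll switch it to photophysics.
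2. I'll try an exponential instead of the 3D term and look for systematic waves in the weighted residuals. Adjusted R² could mislead me.
3. I'll lower the focus toward the cytoplasm, expecting f to climb while both coefficients hold.
4. If we have a suitable construct, I'll stain with a dye that cannot enter cells. Most of the fast amplitude should vanish.
5. I'll fractionate cells and probe for GFP. Finding only intact, membrane-associated fusion would argue against a cleaved tag.

I can't assume that a result from adrenergic receptors transfers to ours. If these checks agree, I'll write "fast intracellular diffusion." I won't claim vesicles, since these speeds seem high for them, or equate f with a receptor percentage without knowing the relative brightness.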